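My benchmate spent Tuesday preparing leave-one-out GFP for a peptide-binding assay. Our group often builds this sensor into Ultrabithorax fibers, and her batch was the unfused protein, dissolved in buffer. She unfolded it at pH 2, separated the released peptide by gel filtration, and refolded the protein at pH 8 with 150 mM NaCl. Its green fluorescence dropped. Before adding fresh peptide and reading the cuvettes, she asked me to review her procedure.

Most people would first try acid followed by ordinary refolding buffer, and here that is right. Trouble arises when the sensor sits in positively charged Ultrabithorax, where negative residues bordering its vacant pocket seem to cling to the scaffold and exclude peptide. Such fibers need 1.0–1.25 M NaCl for stripping and refolding alike. Her protein is unfused and in solution, so there is no scaffold to cling to. I told her to keep her buffers, add the peptide, and read the fluorescence against an aliquot given buffer alone.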